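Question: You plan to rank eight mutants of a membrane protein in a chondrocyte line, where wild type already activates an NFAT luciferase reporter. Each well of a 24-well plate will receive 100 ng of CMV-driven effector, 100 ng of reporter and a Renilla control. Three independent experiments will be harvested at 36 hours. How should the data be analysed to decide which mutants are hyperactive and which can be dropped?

Model answer: Uneven transfection is the usual concern, but the Renilla control allows for it. More important is that activities will be ranked at one late time after heavy expression. A component in large excess can drive a system so hard that additional activity barely registers. In pharmacology, plentiful P2Y1 receptor engages its partner arrestin without any drug, leaving little response when a drug is added.

Here wild type would supply the high starting signal, and the mutation the extra stimulus that goes unseen. Ratios would be biased toward one, and hyperactive mutants could be dropped with reassuringly small error bars. In pre-osteoblasts, a roughly threefold difference can vanish by 24 hours, probably through saturation. For chondrocytes this is a suspicion that needs a pilot.

The analysis therefore requires data collected before the responses converge. Test wild type and a few mutants at about 9 hours, since indirect signalling alone is no reason to wait, and move later if induction is too faint. Also run twofold effector steps from about 6 ng at 24 hours, with reporter and total DNA constant. Rank the panel where signals clearly exceed a neutral control and still grow with dose or time, checking abundance by immunoblot. Divide mutant by wild-type induction separately for every condition, and drop no mutant for a tie on the plateau.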